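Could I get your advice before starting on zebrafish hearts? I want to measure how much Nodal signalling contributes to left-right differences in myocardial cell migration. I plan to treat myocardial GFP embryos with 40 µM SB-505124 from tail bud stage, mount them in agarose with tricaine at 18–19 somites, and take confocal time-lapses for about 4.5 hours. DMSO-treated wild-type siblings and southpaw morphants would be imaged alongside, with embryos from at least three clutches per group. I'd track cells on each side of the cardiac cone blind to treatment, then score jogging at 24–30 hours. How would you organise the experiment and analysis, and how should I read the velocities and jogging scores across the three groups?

Tracked GFP reports displacement, which combines migration with tissue movement and stage drift. Tracks should therefore be drift-corrected, aligned to cone stage and reduced to left and right averages per embryo. If Nodal contributed nothing, the left-right difference would survive both treatments. Toxicity could shrink that difference by slowing everything, so right-side speed and somite progression are useful checks.

Could the drug also silence Bmp? The dose is high, but SB-505124 targets ALK4/5/7 and spares the Bmp receptors well, so substantial direct inhibition is unlikely. Treatment also begins after the main dorsoventral patterning. Its inhibition of Activin and TGF-β signalling is more relevant, but agreement with southpaw morphants would make that an unlikely explanation for lost asymmetry.

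The design is sound. Keep drug or DMSO in both agarose and bath, match temperature and tricaine, confirm loss of left-sided lefty2 in siblings, and recover embryos individually to pair tracks with jogging. Compare the left-minus-right velocity across groups, accounting for clutch. Controls should show faster left cells, clockwise cone rotation and leftward jogging. Both treatments should bring left speeds down towards right speeds, with reduced rotation and midline or randomised jogging. The fraction of the control difference lost estimates Nodal's contribution. Extra slowing with drug alone suggests incomplete knockdown or additional drug targets, while occasional leftward jogs are expected by chance and need not indicate residual signalling.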